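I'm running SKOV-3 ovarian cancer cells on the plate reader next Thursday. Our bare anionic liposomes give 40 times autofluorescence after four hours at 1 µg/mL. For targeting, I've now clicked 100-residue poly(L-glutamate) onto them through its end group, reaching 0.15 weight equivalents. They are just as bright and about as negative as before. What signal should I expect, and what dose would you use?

Expect roughly five times background: 1 + 0.1 × (40 − 1). Densely end-grafted poly(L-glutamate) can shield liposomes, cutting association tenfold despite similar charge. Attachment and polymer both matter, as adsorbing it over poly(L-arginine) can raise association tenfold, and anchored hyaluronan can help in CD44-rich cells.

Budget for 10 µg/mL, but verify that, since the tenfold estimates rest on one line. Compare 1, 3, 10 and 20 µg/mL against bare liposomes at 1 µg/mL, subtract autofluorescence, and interpolate the matching dose, checking viability and wash background. If the signal plateaus too low, use layered particles.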